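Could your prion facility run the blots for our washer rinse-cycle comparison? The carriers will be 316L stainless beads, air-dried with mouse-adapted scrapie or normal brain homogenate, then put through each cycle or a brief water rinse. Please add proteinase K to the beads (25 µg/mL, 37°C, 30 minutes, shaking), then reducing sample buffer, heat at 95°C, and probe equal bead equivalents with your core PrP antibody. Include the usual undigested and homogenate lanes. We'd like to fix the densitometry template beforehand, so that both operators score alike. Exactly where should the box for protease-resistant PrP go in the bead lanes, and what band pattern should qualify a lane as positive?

My starting point is digested scrapie homogenate, where proteinase K removes normal PrP and trims the abnormal form to three bands at roughly 19 to 30 kDa. Copying that box assumes that protein dried onto steel is digested as it is in suspension. Here the enzyme acts before elution, so I doubt I can assume that.

Adsorption and drying could hide cleavage sites or keep enzyme out of the film. Scrapie PrP might then survive with its amino terminus intact and emerge in hot sample buffer at its undigested size, up to about 35 kDa. A conventional box would clip that signal, and requiring the downward shift could score contaminated beads as clean. The same shielding could preserve normal PrP, however, so an unshifted band would not prove scrapie by itself. The normal brain beads are what can distinguish these possibilities.

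Loss of the epitope worries me less, because a core antibody sees both forms. Proteinase K runs near 29 kDa and can produce background, but that would also appear in the normal controls. Incomplete elution remains possible, so a blank lane means no detectable recovered PrP rather than no infectivity.

I think incomplete trimming is a substantial risk, although I can't predict its extent. I would place one box from about 17 to 38 kDa in every bead lane, covering both trimmed and full-length PrP. A lane should qualify as positive when it shows PrP glycoform bands in that window, shifted or not, with integrated signal above the mean plus three standard deviations of replicate digested normal brain beads from the same cycle. I would not require all three bands in faint lanes.

Before freezing the template, I would run one pilot of water-rinsed scrapie and normal beads, with and without enzyme. If the normal beads retain comparable signal, the digestion needs adjusting before any cycles are scored.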